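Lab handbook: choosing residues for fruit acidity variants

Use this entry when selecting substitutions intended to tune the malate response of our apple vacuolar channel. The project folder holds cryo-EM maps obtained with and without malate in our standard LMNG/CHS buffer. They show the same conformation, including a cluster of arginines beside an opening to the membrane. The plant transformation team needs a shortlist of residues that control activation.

1. Check what touches the arginines before ranking residues. Cholesteryl hemisuccinate (CHS) can put its succinate in a malate site and seemingly lock in a lipid plug. A shortlist drawn from these maps could therefore miss the contacts that activate the channel.

2. Make a fresh batch, withholding CHS from solubilization onward and keeping the other conditions. This step matters most. Raising malate is unreliable because micelles concentrate CHS around the protein.

3. Image that batch with and without malate, so that ligand effects can be distinguished from additive removal.

4. Classify every dataset to the same depth on the pore and lateral openings, without symmetry. A consensus map can bury an unplugged minority with almost the same backbone.

5. Shortlist residues that contact malate or plugging lipids, or whose side chains move between classes. Patch-clamp the mutants before ordering plants, because lipid gating in living membranes is still a hypothesis.

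6. If the new batch looks unchanged, investigate bilayers and voltage. The CHS effect is known from only one channel and may not apply to ours.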